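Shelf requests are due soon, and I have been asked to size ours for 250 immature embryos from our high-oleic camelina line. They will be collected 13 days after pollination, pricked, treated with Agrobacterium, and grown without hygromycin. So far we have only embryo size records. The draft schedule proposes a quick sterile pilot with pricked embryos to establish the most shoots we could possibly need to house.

That pilot could leave me with less than half the space we need, since inoculation can boost shoot formation in pricked camelina embryos. I will put real Agrobacterium into the pilot, inoculating three dishes of 20 straight after pricking and growing them with Timentin but no hygromycin. Pricked-only and pricked, mock-inoculated dishes will run beside them, because the boost is provisional and may not hold in our line. I will multiply the inoculated yield per embryo by 250. Meanwhile, I will request room for about 750 shoots and recount at elongation.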